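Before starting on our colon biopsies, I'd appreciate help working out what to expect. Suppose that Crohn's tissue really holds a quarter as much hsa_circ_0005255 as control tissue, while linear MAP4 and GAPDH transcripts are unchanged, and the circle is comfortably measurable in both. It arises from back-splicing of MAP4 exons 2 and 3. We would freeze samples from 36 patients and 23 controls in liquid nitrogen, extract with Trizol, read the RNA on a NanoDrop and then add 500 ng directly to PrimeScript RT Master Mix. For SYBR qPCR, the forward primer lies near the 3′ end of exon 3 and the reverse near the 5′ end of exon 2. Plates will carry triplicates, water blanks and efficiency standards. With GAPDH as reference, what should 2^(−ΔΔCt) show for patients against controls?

Back-splicing joins the end of exon 3 to the start of exon 2. Your primers face away from each other on linear MAP4 RNA and genomic DNA, but converge across this junction, so they selectively amplify the circle without RNase R treatment. A circle has no poly(A) tail, which would matter with oligo(dT) priming alone, but PrimeScript RT Master Mix also contains random hexamers and will copy it.

With GAPDH unchanged and efficiencies near 100%, patients' ΔCt should average about two cycles higher than controls'. ΔΔCt will therefore be about +2, and 2^(−ΔΔCt) should be about 0.25 against a control value of 1, with individual biopsies scattered around that fourfold reduction.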